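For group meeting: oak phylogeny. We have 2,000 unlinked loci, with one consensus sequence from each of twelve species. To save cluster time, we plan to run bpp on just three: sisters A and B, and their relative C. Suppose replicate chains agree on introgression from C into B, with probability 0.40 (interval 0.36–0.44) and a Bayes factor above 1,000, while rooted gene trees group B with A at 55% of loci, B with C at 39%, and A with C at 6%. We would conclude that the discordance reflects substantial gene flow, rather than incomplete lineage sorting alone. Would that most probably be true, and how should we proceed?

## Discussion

What would incomplete lineage sorting alone predict? The two discordant trees should be about equally common. Here they occur at roughly 780 and 120 loci. With unlinked loci, I can't put that down to chance.

Do the two analyses agree? If I subtract the 6% background from each larger class, I get 49% and 33%. The second is about 0.40 of their sum. That is only a rough check, but it matches the bpp estimate well.

Could consensus sequences create the signal? Collapsing heterozygous sites can bias population sizes and divergence times. I don't see it producing a sixfold imbalance in topologies. What about unequal rates or gene tree error? Oaks are closely related, so repeated substitutions should be limited. Random error would tend to even out the two minor classes. Could ancestral population structure do it? In principle it could, but it would have to be strong and persistent. Oaks hybridize readily, so gene flow is the simpler explanation.

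Does using only three species matter? It does for naming the partners. An unsampled relative of C could have donated to B. A more distant lineage could also have donated to A, pulling A away and leaving B grouped with C. A model offered only C into B could then win a huge Bayes factor with the wrong donor and recipient. Would that overturn your stated conclusion? It would not, because each alternative still involves substantial gene flow. Your claim is only that lineage sorting alone is insufficient.

So I think the conclusion is very probably true, and I would go ahead with the three-species analysis. I would report strong evidence for gene flow, and describe the direction and the 0.40 as estimates under the fitted model. You don't need a twelve-species run to support that claim.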